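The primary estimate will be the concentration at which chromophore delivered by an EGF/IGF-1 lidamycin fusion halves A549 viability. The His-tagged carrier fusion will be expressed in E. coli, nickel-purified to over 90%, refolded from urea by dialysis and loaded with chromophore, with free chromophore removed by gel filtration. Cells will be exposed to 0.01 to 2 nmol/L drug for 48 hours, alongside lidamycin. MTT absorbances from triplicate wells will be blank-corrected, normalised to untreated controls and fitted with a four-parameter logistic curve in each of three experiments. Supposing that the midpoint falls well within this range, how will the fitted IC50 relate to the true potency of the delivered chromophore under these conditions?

I start with what treated wells receive that untreated wells don't: carrier protein and its bacterial impurities, as well as chromophore. Normalisation would not cancel any toxicity from those. But 2 nmol/L of a fusion of roughly 20 to 30 kDa is only about 50 ng/mL, with protein impurities at a few ng/mL at most, and less still at the midpoint. The lidamycin apoprotein is essentially non-toxic at such levels, A549 cells respond weakly to trace endotoxin, and dialysis, gel filtration and dilution leave negligible urea or nickel. The growth factor portions might nudge proliferation, but they are unlikely to rival an enediyne that breaks DNA at these concentrations. An unloaded carrier series should be nearly flat.

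Then I ask whether a mole of fusion means the same as a mole of lidamycin. Gel filtration removes free chromophore but keeps empty carrier, so dosing by protein would overstate the IC50 twofold if only half were loaded. Nothing here indicates poor loading, and the apoprotein binds and stabilises the chromophore well. I would express both preparations by bound chromophore content and keep them cold and dark, particularly before interpreting a small difference between them.

Finally, DNA-damaged cells can arrest, enlarge and keep reducing MTT, so the signal per cell need not match the controls. That could raise the lower plateau and would matter for a claim about clonogenic killing. Here the endpoint is 48-hour viability, which MTT reasonably represents. If the plateau sits well above zero, I would read off the 50% crossing as well as the fitted midpoint.

I expect the fitted IC50 to approximate the true potency of the delivered chromophore under these conditions, within ordinary assay and concentration error. Carrier toxicity should not appreciably lower it.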